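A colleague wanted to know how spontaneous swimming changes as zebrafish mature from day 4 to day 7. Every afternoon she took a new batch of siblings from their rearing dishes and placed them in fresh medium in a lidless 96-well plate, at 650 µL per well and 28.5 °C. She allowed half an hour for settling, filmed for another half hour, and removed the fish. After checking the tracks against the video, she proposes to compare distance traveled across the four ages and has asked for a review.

Tracking in lidless plates is standard, but it has a drawback when larvae stay in the same wells for days. Water evaporates, the medium grows saltier, and each top-up reverses the change abruptly. This may explain the weaker behavior reported in such recordings. The remedy there is to cover the plate with optical adhesive film, which larvae of these ages appear to tolerate, and to leave out wells that trap bubbles.

Her experiment spans four days, but each batch spent just one hour in freshly filled wells. Even if a well lost a fifth of its water per day, an hour would raise its salt concentration by only about 1%. Nothing carried over between afternoons, and no fish experienced a refill. Adding film would sacrifice some wells to bubbles for no useful gain in stability.

Her procedure is sound, and the analysis can go ahead. She should calculate each larva's distance over the filmed half hour, plot the distributions by age, and compare them as independent groups, since different animals were used each day.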